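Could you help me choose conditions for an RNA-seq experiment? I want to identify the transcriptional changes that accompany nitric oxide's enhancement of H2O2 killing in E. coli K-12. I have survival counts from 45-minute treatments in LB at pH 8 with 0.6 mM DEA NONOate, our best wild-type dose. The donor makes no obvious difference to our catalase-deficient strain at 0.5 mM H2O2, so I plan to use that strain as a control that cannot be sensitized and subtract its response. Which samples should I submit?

Hold the submission until you have tested the mutant with 0.06 mM donor and 0.5 mM H2O2. Your subtraction assumes that no sensitizing pathway operates in that strain, and your counts cannot establish this.

About 0.03 mM donor fully blocks respiration, promoting iron reduction and Fenton damage. Your 0.6 mM works best in wild type because it also inhibits nearly all the catalase. However, nitric oxide protects against peroxide too. In the mutant, damage and protection may simply balance, so you could be subtracting part of the response you want.

1. Using exponential mutant cultures at 37 °C, combine 0, 0.06, 0.15 and 0.6 mM donor with each of 0, 0.25, 0.5 and 0.75 mM H2O2. Count survivors at 45 minutes.
2. Use the flasks you will harvest RNA from, since gas loss changes exposure. If you can, measure the smallest dose that stops oxygen use and include doses up to about five times higher.
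3. Compute I = log10[S(both) / (S(donor) × S(H2O2))], with S as the surviving fraction, and plot it against donor dose. At 0.5 mM H2O2, expect sensitization (negative I) at the two low doses and little at 0.6 mM.
4. If it appears, delete the flavin reductase gene fre in the catalase mutant. This should remove most low-dose sensitization if the respiratory route is responsible.
5. Submit replicated samples of wild type, the catalase mutant and its fre derivative. Include untreated, single-agent and combined treatments at both low and high donor, with matched survival counts.
6. Compare the two mutants at low donor to look for changes associated with the second pathway. Treat the catalase mutant as lacking detectable sensitization only if the entire grid shows none.

These doses rest on one strain background and medium, so let your own counts settle them. Iron binding may explain the protection, but that is unproven and should not be assumed when you interpret iron-regulated genes.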